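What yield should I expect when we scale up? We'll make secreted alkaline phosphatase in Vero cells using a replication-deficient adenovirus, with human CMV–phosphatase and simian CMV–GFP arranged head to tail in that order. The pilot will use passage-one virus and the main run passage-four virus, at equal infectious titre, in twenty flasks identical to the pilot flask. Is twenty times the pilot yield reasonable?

Scale-up usually raises questions about aeration, but your flasks aren't changing. What does change is the number of generations behind a genome whose product gene is flanked by similar sequences running in parallel.

Such flanks can recombine, probably at short shared motifs, and delete their contents. If the remainder still multiplies, it can come to dominate. Yours would be infectious and green but make no phosphatase, so equal titres could give far less than twenty times the yield.

This can happen with human and simian CMV even though their identity is only about 61%, and three passages can strip out the gene almost completely. The evidence is too limited for a numerical forecast.

Measure phosphatase copies per backbone copy by quantitative PCR in both stocks, dividing each by the plasmid's value. If much has been lost, remake the vector with human CMV on the phosphatase and unrelated EF1α on GFP, with different polyadenylation signals, and recheck at passage four.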